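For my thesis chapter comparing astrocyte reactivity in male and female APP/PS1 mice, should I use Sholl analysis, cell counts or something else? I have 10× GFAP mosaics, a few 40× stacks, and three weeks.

Use percent GFAP-positive area from the 10× mosaics, both total and clustered if plaques have formed. GFAP can rise near plaques and fall elsewhere, so total hippocampal area can hide gliosis. This doesn't always happen, so check whether the two agree.

A few 40× stacks won't support a Sholl comparison, so keep those for illustrations. Counts are better for asking about astrocyte number, but need a nuclear marker such as Sox9.

- In week one, blind the files, outline cortex and hippocampal subregions in three to six matched sections per mouse, and fix one thresholding rule in QuPath or Fiji. For clusters, size-filter the same mask, starting at 1400 µm² and tuning to exclude isolated astrocytes.
- In week two, run the batch and inspect the masks. Measure plaque burden too if you have an amyloid stain, since females often carry more amyloid, which could explain higher GFAP.
- In week three, analyze one value per mouse per region for each measure and write. If you have wildtypes, test the sex by genotype interaction.

Before starting, check that sex isn't confounded with staining or imaging batch.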